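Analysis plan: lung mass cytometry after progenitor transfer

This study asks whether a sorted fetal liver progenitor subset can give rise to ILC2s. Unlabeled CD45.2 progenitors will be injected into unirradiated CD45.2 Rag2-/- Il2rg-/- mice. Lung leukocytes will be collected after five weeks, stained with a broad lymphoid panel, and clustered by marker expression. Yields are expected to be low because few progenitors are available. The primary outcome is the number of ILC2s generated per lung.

A Lineage- CD127+ Gata3-high cluster will not by itself count as progenitor output, because this host strain can retain immature lung cells with that profile. Since those cells lack ST2 and CD25, the outcome will include only cells expressing both. This background is not found in every laboratory, so we will measure it in uninjected littermates stained and clustered in the same batch. Thresholds must leave those controls essentially empty while capturing ILC2s in wild-type marrow recipients. Counts clearly above background will support ILC2 potential, and marker-negative clusters will remain unassigned.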